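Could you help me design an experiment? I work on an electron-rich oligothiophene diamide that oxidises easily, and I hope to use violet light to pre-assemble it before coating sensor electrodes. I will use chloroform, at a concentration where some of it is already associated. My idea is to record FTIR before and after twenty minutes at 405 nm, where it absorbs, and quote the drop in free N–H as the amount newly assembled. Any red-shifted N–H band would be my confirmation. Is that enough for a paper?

You will need more, because oxidation can produce both of those signs. When alkyl triarylamine trisamides are irradiated in chloroform, free N–H absorbance falls and photo-oxidation products give a broad, red-shifted band near 3200 cm⁻¹. I can't say that your oligothiophene will do likewise, but its easy oxidation is reason enough to find out.

Start by measuring A₀, the free N–H area of the neutral compound when diluted to full dissociation. Scale it to your working concentration and path length.

Then share a working solution between two vials and illuminate just one, keeping their temperatures equal. As soon as the lamp goes off, take FTIR and UV-Vis-NIR spectra of each. Watch for a colour change, near-infrared absorption and infrared bands that simple concentration in the dark doesn't produce. As a guide, oxidised trisamides absorb near 820 nm and 1566 cm⁻¹, and their regular stacks near 3290 and 1655 cm⁻¹. Your positions will probably differ. It would be worth tracking any new bands against EPR counts over several exposures to help identify them.

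Please don't take comfort from a weak EPR signal or subtract it from your answer. In the trisamides, around 5% radicals goes with a halving of the neutral ultraviolet band, and the count cannot apportion the N–H loss.

Now work out α = 1 − A/A₀ from each vial's free N–H area, A. If you see no oxidation bands and the regular stack bands grow to match the loss, quote both values normally. If oxidation comes with the loss, write that bonding started at X% and was no higher than Y% after illumination.

In that event, try small-angle scattering on both solutions to look for sizeable, durable assemblies. Test the liquids themselves, since drying onto an electrode can change the bonding. Call your coating solution "irradiated", and change that to "pre-assembled by light" only when the structural data show it.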